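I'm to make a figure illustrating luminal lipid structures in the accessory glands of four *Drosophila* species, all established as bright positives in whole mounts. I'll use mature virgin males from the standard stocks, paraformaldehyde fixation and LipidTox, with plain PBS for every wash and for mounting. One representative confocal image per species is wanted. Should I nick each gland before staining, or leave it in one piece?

The usual fear with lipid is washing it out, but plain PBS contains no solvent or detergent to do that. What catches my eye is a probe having to pass through a tissue layer in several species. Such layers vary, and a tight one makes a full compartment look vacant. That's why a dark, intact gland counts as unknown until it has been punctured, restained and checked by other means.

For that to mislead me, though, I'd need a faint or negative species. All four are clear whole-mount positives, so dye evidently gets through, and nicking would only risk spilling what I want to photograph.

I'll leave the glands whole, fix for 20 minutes in 4% paraformaldehyde, stain at 1:50 for an hour, and image the lumen.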